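When does an unstained spore count as swallowed? One assay assumes that fungal spores which escape a wall dye must be inside airway cells. But spores outside also stain weakly, probably because the cells arrest their germination, so a threshold set on spores grown alone exaggerates uptake. The condition under study has dimmed the objects, and the reference sample cannot show it.

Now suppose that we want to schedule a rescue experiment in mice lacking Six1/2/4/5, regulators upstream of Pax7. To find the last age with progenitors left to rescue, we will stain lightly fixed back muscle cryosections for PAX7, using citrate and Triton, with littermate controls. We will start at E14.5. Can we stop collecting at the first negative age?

Here again, a negative is judged against a reference that escaped the perturbation. The littermates are our spores grown alone, and the mutant progenitors, probably carrying less PAX7 apiece, are the dim ones. We would stop at E14.5, when a reduced population still exists, although it becomes undetectable by E18.5. Our rescue window would close too early on paper.

So settle the stain before the calendar. Citrate and Triton are enough only for controls. The mutant needs something no analogy could tell you: acetone for 10 minutes at −20°C, and 10 minutes of air-drying before blocking. Compare acetone, citrate and the combination on E14.5 mutant back muscle, with no-primary controls, then carry the best through every age and both genotypes.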